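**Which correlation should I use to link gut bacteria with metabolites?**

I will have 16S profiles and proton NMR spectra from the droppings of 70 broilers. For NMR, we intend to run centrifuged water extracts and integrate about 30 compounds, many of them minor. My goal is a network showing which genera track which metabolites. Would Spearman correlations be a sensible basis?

**Best answer**

Ultrafilter the extracts before recording any spectra. Without that step, chicken fecal water has a broad background, chiefly at 1–5 ppm, that varies among samples and ends up in your integrals. Minor compounds could then appear to rise together, or to track a genus, simply through shared background. Ranking the values won't fix that. Large residual molecules are the likely explanation, though this is unproven.

Rinse each 3 kDa unit ten times to clear its glycerol, using 500 μL water for 5 minutes at 14,000 × g. Then load 350 μL extract and collect the filtrate over 30 minutes at 14,000 × g and 4 °C. Some metabolite may stay on the membrane, so measure recovery with a spike added before filtration if you also want absolute levels.

If filtering all 70 is impossible, subtract a local-minimum baseline from unfiltered spectra throughout, confirming key results at neighboring window widths and in filtered aliquots. Otherwise, run Spearman on the filtrate data, accounting for compositional 16S counts and multiple testing.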